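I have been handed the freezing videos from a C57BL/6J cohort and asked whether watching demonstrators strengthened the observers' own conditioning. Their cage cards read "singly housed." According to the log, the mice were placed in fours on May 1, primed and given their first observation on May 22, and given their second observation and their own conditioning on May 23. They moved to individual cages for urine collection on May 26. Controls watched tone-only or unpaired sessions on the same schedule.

Single housing would concern me if it had begun before observation or covered the night between sessions. In this strain, isolation from just a day beforehand can weaken later acquisition, so a small boost could then reflect the housing. These mice, though, were split up three days after their final trial. They had three weeks with familiar cagemates and still lived with them throughout training. The later move cannot have affected these videos, so I will run the ordinary analysis.

I will calculate percent freezing as 100 times immobile time divided by scored time, using all 30 seconds of each tone-only trial and the 28 seconds before each shock. Trials 1–6 will give me socially acquired fear, since the first paired shock arrives only after trial 6 has been scored. Trials 7–10 will give me direct acquisition.

Then I will compare observers with the tone-only controls and use the unpaired group to judge nonassociative freezing, allowing for shared cages. I need no housing correction or replacement cohort.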